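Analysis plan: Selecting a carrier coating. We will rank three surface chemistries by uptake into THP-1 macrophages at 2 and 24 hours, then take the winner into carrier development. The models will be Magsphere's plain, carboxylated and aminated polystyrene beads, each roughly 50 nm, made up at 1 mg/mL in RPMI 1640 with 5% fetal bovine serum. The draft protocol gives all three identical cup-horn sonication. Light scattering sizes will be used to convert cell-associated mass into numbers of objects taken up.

Prepare the aminated beads by vortexing only, and reserve the cup-horn for the other two types. In this medium, cup-horn sonication immediately aggregates these aminated beads, while the plain and carboxylated beads remain mostly single. The draft would compare clumps with individual beads, distorting the counts and potentially crediting a coating with an effect of size.

1. Sonicate the plain and carboxylated suspensions for 2 minutes at 30 W and room temperature, pulsing 20 seconds on and 20 seconds off. This recipe works for them, although it is not known to outperform vortexing.

2. Make up and vortex the aminated suspension last, directly before it goes onto the cells, because it also aggregates with time.

3. Measure each suspension at once by dynamic light scattering, alongside bead-free medium given the matching treatment. Look for a single main peak near the bead size. Serum proteins can contribute small peaks and make individual beads read somewhat larger.

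4. Record the polydispersity index, which describes the width of the size distribution. Accept about 0.2 or lower. Expect the aminated beads to be around 0.2, with a few pairs and triplets. If a suspension is poorly dispersed, examine its stock, medium and concentration before dosing.

5. Verify by electron microscopy that most beads are single before converting mass into numbers. Use the physical bead diameter for that conversion, since the scattering diameter includes adsorbed protein.

6. Repeat the scattering after 24 hours at 37°C. In this medium the plain and carboxylated beads change little, whereas the vortexed aminated beads develop a much broader distribution, with aggregates mainly below 100 nm.

7. Analyze the two times separately, presenting each preparation method beside its uptake values. We will treat the 24-hour aminated value as uptake from a mixture of single beads and aggregates, and base the coating choice chiefly on the 2-hour ranking.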